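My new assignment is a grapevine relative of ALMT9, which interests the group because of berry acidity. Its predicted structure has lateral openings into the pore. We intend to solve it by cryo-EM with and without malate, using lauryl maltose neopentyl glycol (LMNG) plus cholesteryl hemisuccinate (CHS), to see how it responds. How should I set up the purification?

Leave CHS out, beginning at extraction. In detergent-purified Arabidopsis ALMT9, its succinate takes up malate sites, and adding malate leaves the same lipid-plugged classes. Without it, a minority of particles in malate sort into unplugged classes. That is unproven for grapevine, but it tells me where to start.

I'll use 2% dodecyl maltoside, then 0.005% LMNG, finishing with either 10 mM malate or none. After symmetry expansion I'll classify repeatedly without alignment, watching pore and fenestration density. To check whether malate changes anything in this relative, I'll process both samples identically.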